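When a mutant fails, how do we know which loss mattered? ATG2A holds two membranes together and passes lipids between them. Mutants intended to stop the passage can also hold poorly, so their failure in cells overstates the evidence that transfer is needed.

Likewise, immunologists deplete Sec22b to block deliveries from the endoplasmic reticulum (ER). A class of endosomes needed for antigen presentation can vanish too, possibly through misrouting. In both cases, one intervention does two things and only the intended one gets the credit.

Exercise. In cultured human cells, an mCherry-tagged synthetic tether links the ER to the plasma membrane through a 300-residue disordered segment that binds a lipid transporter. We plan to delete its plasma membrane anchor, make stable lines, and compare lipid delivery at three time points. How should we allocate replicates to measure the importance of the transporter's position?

Solution. Replication cannot separate two effects of one deletion. The anchor corresponds to the mutated ATG2A residues, positioning to lipid transfer, and the tether's own integrity to the overlooked function. If integrity suffers, every replicate will exaggerate the importance of position.

This is only a suspicion here, drawn from the yeast tether Ist2. Without its plasma membrane anchor, Ist2 can mislocalize and appear aggregated, while a replacement anchor rescues it. Its long linker probably needs attachment at both ends, although laboratories' findings differ.

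Allocate the first cultures to imaging the truncation alongside the intact tether and an ER marker. Require an ER network, a nuclear rim and transporter recruitment. If weak signal or stray puncta recur, pilot the binding region alone on a well-behaved ER protein, an untested alternative. Replicate only a construct that passes.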